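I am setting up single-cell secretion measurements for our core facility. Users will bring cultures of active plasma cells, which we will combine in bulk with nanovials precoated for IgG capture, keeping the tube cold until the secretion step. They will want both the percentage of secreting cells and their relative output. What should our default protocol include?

Your cells are already secreting when they enter a tube full of capture surfaces. Even on ice, some IgG will reach the wrong nanovials and permanently mark non-producers. Make it your default to premix cells with free, unconjugated anti-IgG, near 25 µg/mL, to mop this up throughout loading. Wash it out cold so that it cannot divert the true signal. Then limit the 37 °C step to about 30 minutes, as longer collection compresses differences in output. Support for this dose is slim, so compare background with and without it for each new sample type.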